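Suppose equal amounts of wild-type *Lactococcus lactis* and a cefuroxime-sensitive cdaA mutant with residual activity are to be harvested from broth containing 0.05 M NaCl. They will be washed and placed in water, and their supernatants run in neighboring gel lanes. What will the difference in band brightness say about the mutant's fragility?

The bands come from burst cells, so brightness is roughly proportional to the number of cells multiplied by the fraction that lyse. With equal harvests, the gap between lanes therefore tracks the mutant's lysed fraction minus the wild type's.

Growth with NaCl lowers the mutant's fraction, which narrows that gap and understates the defect. Washing does not restore the fraction, so the correction has to come during growth. Grow both strains in unsalted glucose-yeast extract broth before the shock, and treat the 0.05 M culture only as a rescue control.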